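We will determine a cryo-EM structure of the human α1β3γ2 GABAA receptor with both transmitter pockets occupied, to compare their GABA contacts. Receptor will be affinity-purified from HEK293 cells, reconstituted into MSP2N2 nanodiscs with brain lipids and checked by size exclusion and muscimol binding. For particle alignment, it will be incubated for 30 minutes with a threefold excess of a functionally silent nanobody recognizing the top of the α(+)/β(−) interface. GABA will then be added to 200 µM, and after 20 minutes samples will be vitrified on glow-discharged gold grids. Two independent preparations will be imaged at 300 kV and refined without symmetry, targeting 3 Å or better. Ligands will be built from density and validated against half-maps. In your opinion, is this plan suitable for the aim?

An alignment marker is useful only if it distinguishes similar subunits while leaving the sites of interest available. In the usual α1β3γ2 pentamer, GABA binds at the two β(+)/α(−) interfaces. The nanobody recognizes α(+)/β(−), a different interface that occurs once. Adding it first should therefore block neither transmitter pocket, and its single position provides the landmark needed to tell the two pockets apart during refinement without symmetry.

An indirect effect is also conceivable, since the nanobody touches subunits whose opposite faces contribute to GABA binding. However, it binds at the top of the receptor and is functionally silent, which argues against a substantial shift in conformation. Subtle local effects cannot be excluded, but nothing stated suggests altered ligand contacts.

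Assembly is another consideration, because HEK293 cells can produce receptors lacking γ2, and these would pass both size exclusion and muscimol binding. Such particles would generally carry two α(+)/β(−) interfaces and hence two nanobodies. Together with subunit-specific glycans, that difference should let ordinary classification separate them.

Occupancy looks secure. GABA at 200 µM is well above the concentration needed at equilibrium, and with binding sites at roughly a few micromolar, depletion should be slight. Twenty minutes of exposure will probably desensitize the receptors, but desensitized receptors bind GABA tightly, and the aim requires occupied pockets rather than an open pore. Nanodiscs can influence the packing of membrane helices, although the pockets lie well above the bilayer and should be less affected. Finally, GABA is small and flexible, so its pose demands good local density. A map at 3 Å or better, checked against half-maps, should support comparison of contacting residues, even though tiny differences in distance would remain within coordinate error.

None of these risks is strong enough to justify a change, and the work should go ahead as planned. Confidence is high that both pockets will be occupied and distinguishable, and somewhat lower that the target resolution will be reached, as with any membrane protein.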